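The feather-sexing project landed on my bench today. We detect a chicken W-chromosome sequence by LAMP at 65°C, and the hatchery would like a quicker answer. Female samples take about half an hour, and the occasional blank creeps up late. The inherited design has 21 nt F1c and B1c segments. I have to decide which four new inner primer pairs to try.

Staying near 21 nt could miss the best design. These segments fold back intramolecularly, which is probably why much shorter ones often run faster or cleaner. I will trim both from their 5′ ends, changing nothing else, to about 17, 15-16, 14 and 12 nt (stem-only Tm near 57, 52, 47 and 40°C). The optimum varies by set, so every pair gets replicate positives and blanks for 90 minutes. Among those whose worst blank is cleanest, I will keep the fastest. These ranges are provisional, so I will confirm with about 20 negatives and dilutions in feather extract.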